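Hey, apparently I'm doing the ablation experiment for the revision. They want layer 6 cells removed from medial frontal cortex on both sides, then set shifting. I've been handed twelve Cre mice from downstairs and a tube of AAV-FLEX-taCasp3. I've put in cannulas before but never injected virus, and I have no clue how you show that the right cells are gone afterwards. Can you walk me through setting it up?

First check which Cre line you have, including the founder. In medial frontal cortex, Ntsr1-Cre, the usual layer 6 driver, can label layer 5a cells projecting to accumbens, so you could kill the wrong population. Results are mixed (layer 5a with GN220, mainly layer 6 with GN209), and founder may not be the reason. Pilot two mice, injecting caspase plus a Cre-dependent reporter on one side and equally diluted reporter alone on the other.

For prelimbic cortex, start around AP +1.8, ML ±0.5 and DV −2.2 mm from skull at bregma. Level the head as for cannulas, then inject 200 to 300 nl at a few times 10¹² vg/ml through a glass pipette at 50 to 100 nl/min. Watch the meniscus to confirm flow, and wait ten minutes before withdrawing. Keep the virus on ice and avoid refreezing.

At three to four weeks, stain for the reporter, FoxP2 and NeuN, and image accumbens and thalamus too. On the control side, labelled cells should sit in the FoxP2 band and project to thalamus. If they sit above it, pilot Syt6-Cre or Foxp2-Cre (which includes some layer 5) instead. You want reporter cells missing and fewer FoxP2 neurons on the caspase side, with layer 5 counts preserved. Reporter loss alone doesn't prove death, and Cre-negative layer 6 cells will remain. If the lesion is too short, add a second AP site.

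Once the pilot passes, randomise the rest to bilateral caspase or control virus, test after four weeks, and count every brain blind. Five per group is thin for set shifting, so request more now, aiming for ten to twelve each. Cre-negative littermates given caspase also make good controls and would free all ten for ablation.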